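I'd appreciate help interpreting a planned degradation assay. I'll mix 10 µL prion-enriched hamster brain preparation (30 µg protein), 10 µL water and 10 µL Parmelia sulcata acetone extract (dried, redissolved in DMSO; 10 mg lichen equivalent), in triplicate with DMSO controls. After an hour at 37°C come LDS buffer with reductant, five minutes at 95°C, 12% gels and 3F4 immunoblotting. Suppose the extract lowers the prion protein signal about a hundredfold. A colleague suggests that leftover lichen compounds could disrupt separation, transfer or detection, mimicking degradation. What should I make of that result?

Let's work out what your colleague's explanation requires. The extract goes into the gel sample, and the DMSO control contains none of its compounds, so the concern is fair. But interference would have to hide about 99% of the signal after heating in excess detergent and reductant.

We can follow those compounds through the procedure. An acetone extract contains mostly small molecules, including phenolic lichen acids. Hot LDS disrupts their noncovalent associations with protein, and electrophoresis should carry most of them away from the prion protein, towards the dye front. The antibody arrives only after transfer, blocking and washing. A heavy extract load might distort a lane or modestly reduce transfer, but disruption sufficient for a hundredfold loss would probably show as streaking, precipitate or misshapen lanes. A clean disappearance is hard to explain that way.

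We should also consider chemistry during the incubation. Reactive phenolics or aldehydes could cross-link the protein or modify the 3F4 epitope, and heating might not reverse that. Again, nearly every molecule would have to be affected within an hour, and extensive cross-linking would tend to leave signal in the well or a high-molecular-weight smear. That is possible, but less likely if the full lane looks clean.

We can answer your colleague directly by adding extract to a control sample after the LDS and heating, just before loading. It carries the same compounds through the gel and blot, and I would expect its signal to match the DMSO control. An antibody against a distant epitope would check whether the loss extends beyond the 3F4 site.

With normal-looking lanes, we should read the result as real extract-dependent loss of prion protein, most likely degradation. The hundredfold figure depends on the blot's linear range, and it describes immunoreactive protein, since infectivity has not been measured.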